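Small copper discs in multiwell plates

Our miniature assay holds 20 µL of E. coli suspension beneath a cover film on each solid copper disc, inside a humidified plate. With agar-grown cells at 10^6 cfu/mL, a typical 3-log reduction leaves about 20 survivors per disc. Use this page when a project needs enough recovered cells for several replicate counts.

1. Keep growing cells on agar and suspending them in 1/500 nutrient broth. Liquid pre-culture makes them harder to kill and matters much more than density.

2. Hold exposure time steady, because it sets R = log10(inert control count / copper count). Time both discs equally, and run a time course if you want another R.

3. Load a density of target survivors × 10^R / volume. For 2,000 survivors here, use 10^8 cfu/mL. Estimates of copper binding suggest that so many cells would shield one another, but wet metallic copper tends to kill a similar fraction across 10^5 to 10^9 cfu/mL.

4. Test three densities together with at least three independent cultures, since evidence is limited and experience differs among labs. Regress R on log10 density and check that the slope's confidence interval excludes any important change. Zero counts give lower bounds on R.

5. Compare a small inoculum's survival in saline, fresh recovery broth and copper-conditioned broth, because continued killing inflates R.

6. Record the format and inoculum as modifications, so readers know the test is nonstandard.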